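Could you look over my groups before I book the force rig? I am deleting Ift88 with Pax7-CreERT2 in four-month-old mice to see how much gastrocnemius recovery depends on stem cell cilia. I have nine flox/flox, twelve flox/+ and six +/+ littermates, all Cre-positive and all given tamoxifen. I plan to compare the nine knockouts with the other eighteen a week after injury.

Use only the six +/+ mice as controls, and analyze the twelve flox/+ mice separately. Losing one Ift88 allele in adult muscle stem cells can reduce both ciliation and regeneration. Pooling multiplies your knockout effect by (1 − ph), where p is the heterozygous share of controls and h is their fraction of the knockout deficit. Your p is 2/3, so if they fall halfway, you lose a third of the effect. Evidence on their deficit is thin, so compare ciliation and force across all three genotypes. For more controls, breed more Cre-positive +/+ mice.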